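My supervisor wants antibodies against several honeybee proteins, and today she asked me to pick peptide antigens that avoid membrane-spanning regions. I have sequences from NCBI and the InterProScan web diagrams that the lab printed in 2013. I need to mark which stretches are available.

These came from NCBI, but they could still be identical to UniProt entries. For such sequences, the 2013 server could omit helices without saying so, apparently for licensing reasons. An unmarked stretch might therefore sit inside the membrane. I will run TMHMM and SignalP myself on the originals before choosing any peptide. Changing one residue was seen to restore the server's predictions, but running the tools directly spares me that edit. Nobody has given a failure rate that I can rely on, so every blank stays undetermined until I have compared it with fresh output.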